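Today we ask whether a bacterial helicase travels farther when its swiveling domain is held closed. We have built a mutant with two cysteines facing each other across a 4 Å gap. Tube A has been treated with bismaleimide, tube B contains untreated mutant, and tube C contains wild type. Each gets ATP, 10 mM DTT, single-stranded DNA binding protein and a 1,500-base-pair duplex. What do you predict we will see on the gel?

Many of you will pair B with C. I would bet on B looking like A, with long stretches unwound, so take your first samples within a minute. Those two sulfurs can bond spontaneously, and the resulting disulfide can hold the domain closed, apparently even in our usual DTT. Comparing A with B would then mean comparing two locked enzymes.

To get an unlocked one, run all three tubes through a series of 0, 10, 25, 50, 100 and 150 millimolar fresh DTT. Tube A is your yardstick, because DTT cannot cut its linker. If everything fades, suspect general inhibition. If B fades alone, you are probably opening the disulfide. Plot B's activity over A's, find where the curve first flattens at the bottom, and keep both tubes at that concentration throughout unwinding. Take the DTT away and the bond may return.

Do not be surprised if little happens until you pass roughly 50 millimolar. That guide comes from just one helicase, in an assay normally run hot, so locate your own threshold and check reduction by mass spectrometry.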